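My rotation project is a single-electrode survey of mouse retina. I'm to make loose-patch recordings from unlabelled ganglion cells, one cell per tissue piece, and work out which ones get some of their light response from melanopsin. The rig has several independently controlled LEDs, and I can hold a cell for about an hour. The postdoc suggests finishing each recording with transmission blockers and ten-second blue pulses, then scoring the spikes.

A pipette outside the cell sees only spikes, just as an array does. Any melanopsin current too small to fire the isolated cell will be invisible, which could cost me most of the cells I'm after.

So the drug-free part of each hour has to classify too. I'll prepare a cone-matched pair of lights, one strong and one weak for melanopsin, and make sure even the weak one saturates rods. Ten interleaved 10 s trials of each, with 80 s rests, take half an hour. I'm looking for extra firing late in the strong step or just after it, at p < 0.0025. An equal boost at onset disqualifies that result, since it points to rods or cones.

Blockers come afterwards, and success in either half earns the label "putative melanopsin cell". Sensitive M1 cells will probably pass only under drugs and weaker types only before them, so disagreement is no reason to discard anything.

The approach comes from arrays and has a mixed record elsewhere. I'll check it on melanopsin-knockout cells before trusting my counts.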